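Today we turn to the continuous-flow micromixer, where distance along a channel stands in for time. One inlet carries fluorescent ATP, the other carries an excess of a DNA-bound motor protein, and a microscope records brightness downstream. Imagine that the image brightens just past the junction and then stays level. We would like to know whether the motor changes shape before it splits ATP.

This profile arises by summing light from every nucleotide, bound or free. A shape change may add light while diphosphate release subtracts it at the same pace, leaving a level stretch.

So measure each candidate label's diphosphate Kd on the DNA-bound motor. Pick a fast-binding, cleavable analog whose product Kd lies well below the enzyme concentration in the channel. A tenfold margin keeps about ninety percent bound.

Should a rise emerge at the cleavage rate, you still need the order. Flow in ATPγS with that label, and confirm negligible hydrolysis. If the rise remains, it probably precedes cleavage.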